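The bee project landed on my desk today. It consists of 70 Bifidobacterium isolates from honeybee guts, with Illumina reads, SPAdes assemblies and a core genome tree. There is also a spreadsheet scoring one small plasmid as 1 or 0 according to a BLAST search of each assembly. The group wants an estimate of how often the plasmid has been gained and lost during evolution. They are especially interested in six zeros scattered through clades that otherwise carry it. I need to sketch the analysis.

A short-read assembly can omit an entire plasmid that is well represented in its reads. Each false zero inside a carrier clade would look like an evolutionary loss, so even a handful could dominate my estimate. Opening the final graphs will not protect me, since they went through the same cleaning as the contigs.

My first task is therefore to rescore every zero, including those outside the interesting clades. I will map trimmed reads against the plasmid and that isolate's contigs together. I need breadth, the fraction of plasmid positions covered, and relative depth, the plasmid median over the chromosomal median. Confirmed carriers and negative controls will set my thresholds. This mapping rule has not been formally validated, so I must see that it separates them.

A zero becomes a one if coverage is nearly complete at carrier-like depth. Mobile elements alone will not qualify. I will also try plasmidSPAdes, without treating failure as absence, and code unclear isolates as unknown pending PCR on the sequenced extracts.

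Only then will I fit gains and losses, noting that the remaining zeros could still reflect loss during culture or sample preparation.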